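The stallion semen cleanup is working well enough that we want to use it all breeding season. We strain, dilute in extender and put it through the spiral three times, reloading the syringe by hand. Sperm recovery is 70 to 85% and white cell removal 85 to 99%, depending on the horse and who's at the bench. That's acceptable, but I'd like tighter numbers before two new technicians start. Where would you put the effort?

I'd put most of the effort into standardizing what goes into the spiral, then into the reloads, since those are the likeliest sources of horse and operator variation respectively.

1. Dilute to a fixed sperm concentration, because crowding changes focusing. Take the target from your best runs, and keep the extender, temperature and time from collection constant.
2. Make every reload identical. Specify the syringe, number of inversions, starting volume and chase volume. Start promptly so cells don't settle, and recycle the output collected before flow stabilizes.
3. Count both outlets after each pass for a few ejaculates, including your most viscous. In viscous human semen, white cells can follow the sperm for the first pass or two, possibly until residual gel clears, so check whether your stallions' samples do the same. If the third pass costs sperm while removing few white cells, drop it only for samples that are already clean after two.
4. Set a rule for difficult horses. If the diluted sample still strings from a pipette, spin at 400 to 600 g for 10 minutes and resuspend in fresh extender. If removal only picks up on later passes, try a fourth.

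To see which matters most, have two people process split ejaculates from three stallions. Differences within an ejaculate point to handling, while differences that follow the horse point to preparation. I'd only consider a valved reload loop if the operator gap persists.

Then put the method on one page and have each new technician run three split samples, aiming to finish within about five percentage points of your most consistent operator.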